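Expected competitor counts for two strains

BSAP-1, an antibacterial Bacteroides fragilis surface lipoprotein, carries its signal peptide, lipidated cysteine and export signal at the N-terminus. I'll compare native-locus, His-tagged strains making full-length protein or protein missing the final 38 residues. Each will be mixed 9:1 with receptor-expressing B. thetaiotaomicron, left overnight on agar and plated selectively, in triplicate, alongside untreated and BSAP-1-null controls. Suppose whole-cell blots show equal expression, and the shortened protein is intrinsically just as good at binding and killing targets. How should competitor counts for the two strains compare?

The two strains should leave about the same number of surviving competitors, with both counts well below those from the BSAP-1-null and untreated controls.

Whole-cell blots do not show where a protein sits, so the shortened version could in principle be made normally yet remain inside the cell. For that to happen, the last 38 residues would have to be needed for delivery to the surface. Here the signal peptide, lipidated cysteine and export signal all lie at the N-terminus and are untouched. Equal protein levels and intact intrinsic activity also argue against the misfolding that might otherwise stall export. There is consequently little reason to expect trapping.

With comparable amounts of equally active protein reaching the surface, and the same 9:1 ratio and incubation, killing should be comparable. Express each result as a log reduction relative to the null co-culture, which accounts for ordinary competition for nutrients. Expect the two values to agree within replicate scatter, meaning that the tail is dispensable for killing under these conditions.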